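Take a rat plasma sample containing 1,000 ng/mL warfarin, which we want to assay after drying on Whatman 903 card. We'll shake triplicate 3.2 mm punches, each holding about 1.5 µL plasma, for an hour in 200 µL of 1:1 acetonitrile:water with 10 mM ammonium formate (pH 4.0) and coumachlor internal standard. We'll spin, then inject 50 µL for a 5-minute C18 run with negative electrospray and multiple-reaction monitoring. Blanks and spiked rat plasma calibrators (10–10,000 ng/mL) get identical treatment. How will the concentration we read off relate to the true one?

Each punch holds about 1.5 ng of warfarin, giving at most 7.5 ng/mL in the extract and 375 pg on the column. The solvent also releases salts, some phospholipids and card extractables, which could alter ionization if they elute with warfarin. However, the plasma is diluted about 130-fold, salts elute early, and phospholipids are generally retained longer. Coumachlor should track much of any remaining effect. Even 30% suppression would cancel if shared by the calibrators, so bias requires a difference between plasmas that the internal standard fails to follow. That is likely to be small at this dilution.

The solvent has two other effects worth weighing. At pH 4, warfarin is mostly neutral and might adsorb to paper or plastic, but 50% acetonitrile keeps it dissolved and disrupts albumin binding. Injecting 50 µL of that solvent may also broaden the peak on a narrow column, but it does so equally for calibrators and matters only if integration becomes unreliable.

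The reading should therefore be close to the true 1,000 ng/mL, roughly within 10–15%. No correction for dilution, recovery or punch volume is needed, because the identically treated calibrators already include them.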